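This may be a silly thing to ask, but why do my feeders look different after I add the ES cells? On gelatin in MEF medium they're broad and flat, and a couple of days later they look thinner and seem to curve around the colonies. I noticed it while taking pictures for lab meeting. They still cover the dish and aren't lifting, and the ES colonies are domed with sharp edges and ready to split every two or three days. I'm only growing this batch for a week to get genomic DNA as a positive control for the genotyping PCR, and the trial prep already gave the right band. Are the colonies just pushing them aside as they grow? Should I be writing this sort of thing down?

Yes, the colonies are partly pushing them aside, and what you describe is normal. Feeders attach first and spread into all the available space, then get crowded and stretched around the edges of the growing colonies. The change of medium probably contributes too, since MEFs often become more spindly in ES medium, particularly if it has little or no serum.

An intact feeder layer under domed, sharp-edged colonies that need splitting every two or three days is a healthy culture. With your trial prep already giving the right band, you can carry on and harvest as planned. Some feeder DNA will come along, which rarely matters for a positive control, though it can add a wild-type band. If you ever want a cleaner prep, leave the trypsinised cells on a fresh dish for about 30 minutes and collect those still floating, as the feeders stick first.

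As for writing it down, one line with the date, passage number, feeder batch and medium is plenty. Keep a lab meeting photo with it, because a picture of a healthy culture is a handy reference when a later one looks odd.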